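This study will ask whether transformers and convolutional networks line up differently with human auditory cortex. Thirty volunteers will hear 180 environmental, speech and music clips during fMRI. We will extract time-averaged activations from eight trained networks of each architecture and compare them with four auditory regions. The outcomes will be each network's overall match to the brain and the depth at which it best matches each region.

Overall network scores largely agree between regression and representational similarity analysis (RSA) in auditory fMRI, so regression alone will guide that broad comparison. Layer mapping will use both, because their group-average assignments agree only weakly despite each replicating closely. A single-metric bootstrap would conceal this.

Within participants, regression depth will be the regional median of voxels' best layers, judged by noise-corrected explained variance from cross-validated ridge models. RSA depth will come from the layer whose dissimilarities (one minus Pearson correlation, after z-scoring units and voxels) have the highest Spearman correlation with the region's. Depths will be scaled from 0 to 1 and averaged over volunteers.

Across the 64 network-region pairs, we will correlate depths between participant halves for each metric, and then between metrics. Agreement well below both reliabilities will be reported as method dependence.

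Regional differences will be tested under each metric, paired within network, and compared between architectures. Exact layers will be labelled by metric. We will conclude that the architectures map differently only where both metrics show the same difference.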